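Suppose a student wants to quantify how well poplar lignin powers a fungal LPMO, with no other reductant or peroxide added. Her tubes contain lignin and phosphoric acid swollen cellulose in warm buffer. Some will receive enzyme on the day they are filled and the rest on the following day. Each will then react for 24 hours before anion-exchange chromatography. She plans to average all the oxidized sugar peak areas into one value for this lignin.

Begin with what produces a peak. The enzyme must be reduced before it oxidizes cellulose. Bulk lignin has an unfavorable potential for this, and small soluble phenolics appear to pass the electrons along. The solid does not seem to replace them readily, so the lignin should stay unwashed and the liquid should be retained.

Now let h be the wait between wetting and enzyme addition, and t the time with enzyme. The measured area is

A(h, t) = B(h, t) + kP(h, t),

where B is background, k is the detector response and P is oxidized product.

Averaging all the tubes assumes that P is independent of h. One might even expect P to rise as phenolics dissolve. However, a day's warm wait can lower P although nothing has been taken out. Either solid might be changing, and the cause remains open. Her average would then reflect her schedule as well as her lignin.

The procedure follows from making h nearly zero in every tube:

1. Store weighed lignin dry until the enzyme is available.
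2. Mix 10 mg/mL lignin, 2% w/v cellulose, buffer and 25 mg enzyme per gram of cellulose together, with equally brief handling throughout.
3. Shake for 24 hours at pH 5 and 50 °C, adapted to the enzyme.
4. Establish background with no-enzyme and no-donor blanks, and confirm activity with 1 mM ascorbate.

To evaluate an unavoidable wait, fix t, subtract matching backgrounds and divide, which cancels k:

R = [A(h, t) − B(h, t)] / [A(0, t) − B(0, t)] = P(h, t) / P(0, t).

The wait is acceptable only when R is close to or greater than one. The algebra cannot predict R, the evidence is scant, and outcomes are inconsistent across laboratories. Measure it in replicate for your own system, and use simultaneous addition until you have.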